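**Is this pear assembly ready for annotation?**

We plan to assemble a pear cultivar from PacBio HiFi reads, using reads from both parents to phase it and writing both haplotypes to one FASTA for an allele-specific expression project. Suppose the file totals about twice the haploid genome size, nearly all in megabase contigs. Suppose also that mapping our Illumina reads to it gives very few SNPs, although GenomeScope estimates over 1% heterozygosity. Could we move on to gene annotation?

Yes. You are asking for both haplotypes in one file, so twice the haploid length is the right size. Reads from each parental chromosome can align to their own copy, which leaves few differences to call as SNPs. GenomeScope estimates the differences between those copies, and your assembly stores them as two sequences.

Extra length with too few SNPs is a warning when an assembly is meant to represent each locus once. In the nematode *Halicephalobus mephisto*, shattered Platanus or SOAPdenovo2 short-read assemblies gain roughly 50% in length, mainly as scraps under 1 kb, and still omit real sequence. There, a steep fall in total length between 200 bp and 1 kb cutoffs, together with mapped heterozygosity well below GenomeScope's figure, calls for a different setting or assembler.

Your second copy is the intended product, and it sits in long contigs. Purging it would remove the very alleles whose expression you want to measure. Run your usual completeness and phasing checks on each haplotype, and go ahead with annotating both.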